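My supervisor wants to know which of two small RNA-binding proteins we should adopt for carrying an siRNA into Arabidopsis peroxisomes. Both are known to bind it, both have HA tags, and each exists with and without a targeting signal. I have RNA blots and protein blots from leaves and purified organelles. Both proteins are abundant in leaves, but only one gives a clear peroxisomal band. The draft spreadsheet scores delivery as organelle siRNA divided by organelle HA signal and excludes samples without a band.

I cannot trust that denominator or the exclusion rule. An HA-tagged protein may carry plenty of RNA inside and be almost undetectable there, even with its own antibody. Dividing by a trace band would inflate its score, while excluding it might eliminate our better carrier. The reason for the low abundance is unknown and the precedent is slim, so I will evaluate each protein separately.

First I will compare each targeted line with its untargeted partner across biological replicates prepared in parallel. The siRNA must be present in both leaf extracts, hydroxypyruvate reductase recovery must be comparable, and peroxisomal siRNA must appear only with the signal. Among carriers that pass, I will favor the one that reproducibly delivers more siRNA at comparable marker recovery and leaf siRNA levels.

For documentation, I will rerun the fusions on separate blots with more peroxisomal protein than the marker needs, using a loading series and noting the amounts. My recommendation will concern delivery only, since these data measure neither binding affinity nor the fraction of protein imported.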